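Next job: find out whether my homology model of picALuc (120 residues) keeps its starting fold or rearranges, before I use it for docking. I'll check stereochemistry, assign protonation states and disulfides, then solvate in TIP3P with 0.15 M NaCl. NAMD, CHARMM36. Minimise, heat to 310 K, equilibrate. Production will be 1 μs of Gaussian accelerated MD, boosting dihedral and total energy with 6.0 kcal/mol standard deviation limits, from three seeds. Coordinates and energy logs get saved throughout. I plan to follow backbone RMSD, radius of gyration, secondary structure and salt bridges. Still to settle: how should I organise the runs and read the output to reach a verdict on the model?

Treat the three seeds as independent tests, and accept the fold as stable only if all three keep the starting core as their dominant state after reweighting. Give each its own equilibration and boost calibration, fix the boost parameters for production, and save the boost energy for every frame.

Plot core backbone RMSD against the original model, excluding floppy termini, alongside radius of gyration, helix content, native contacts and salt-bridge occupancy. Keep early frames to see any departure, but use only the settled portions for populations. Cluster these, then reweight RMSD versus radius of gyration by second-order cumulant expansion, checking that the boost distribution is near Gaussian.

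A core staying within roughly 2–3 Å, with its helices and contacts intact, supports retention. A lasting shift with new contacts in all seeds means rearrangement. Disagreement between seeds calls for more sampling.

Reweighting matters because the boost deliberately encourages excursions, so brief openings don't condemn the model. Dock into representatives of the best-populated clusters, whichever fold they turn out to have.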